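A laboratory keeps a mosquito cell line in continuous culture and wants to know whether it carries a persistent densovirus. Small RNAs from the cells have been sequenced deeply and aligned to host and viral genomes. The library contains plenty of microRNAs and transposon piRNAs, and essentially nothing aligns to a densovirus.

A viral read requires both that viral RNA is present and that the cells turn it into small fragments. Zero reads can mean that either condition failed. The second really can fail, because one infected stock may yield essentially none while another of the same line yields plenty. Host reads only validate the library, and extra depth cannot find molecules that were never made.

The deciding test must therefore bypass host processing. Record "undetermined," then test this stock by PCR or RT-PCR, with two viral amplicons, a host gene, and positive and negative controls.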